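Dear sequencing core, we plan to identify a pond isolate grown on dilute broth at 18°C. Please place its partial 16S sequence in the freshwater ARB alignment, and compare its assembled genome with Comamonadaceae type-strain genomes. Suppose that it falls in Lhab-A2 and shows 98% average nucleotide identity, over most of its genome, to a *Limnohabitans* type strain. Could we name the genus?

You would be relying on two analyses agreeing, which means little when one fault can fool both. Among these close genera, trees built on the same curated alignment inherit its errors, and Lhab-A2 appears to include *Polaromonas* relatives as well as *Limnohabitans*. Had you requested two such trees, you would need to realign the references with all neighbouring genera and compare sequence lengths.

Your genome comparison, however, uses neither that alignment nor its labels, so their errors cannot reach it. An identity of 98% also exceeds the usual species boundary of 95–96%. With that result, call the isolate *Limnohabitans*, citing the genome comparison. We'll run both analyses as requested.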